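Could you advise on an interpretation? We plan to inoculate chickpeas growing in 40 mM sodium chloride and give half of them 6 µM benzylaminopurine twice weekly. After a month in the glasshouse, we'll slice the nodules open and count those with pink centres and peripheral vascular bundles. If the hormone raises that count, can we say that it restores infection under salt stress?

Your criteria are being carried into conditions other than those that made them trustworthy. Features that look unique after a limited survey often turn out to be shared, and the intended subject then gets undeserved credit. In worms, certain genetic switches described as specific to the excretory cell also operate elsewhere in the embryo, so a rescue attributed to that cell could come from other tissues.

Your rescue could similarly come from pseudonodules, which this cytokinin induces without rhizobia. I can't say how many will form under salt, but any that you count will exaggerate recovery.

In chickpea, mature pseudonodules can have both the pink centre and the peripheral bundles, so neither demonstrates infection. Cut central 100 µm sections regardless of colour and stain with 0.05% toluidine blue at pH 4.4. Adjust staining time on uninoculated hormone-treated and inoculated solvent-treated references. Claim recovery only if more structures contain large central cells with dark purple contents, disregarding stained walls.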